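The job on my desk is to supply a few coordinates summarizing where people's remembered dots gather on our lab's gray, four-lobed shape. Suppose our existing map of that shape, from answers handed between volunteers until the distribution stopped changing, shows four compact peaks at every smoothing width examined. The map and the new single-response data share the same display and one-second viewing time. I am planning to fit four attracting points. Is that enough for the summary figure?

I would worry if four were just an assumption. A preset fit cannot expose extra regions, and on simple shapes relayed dots form more clusters than the classic prototypes suggest. But our converged chains already supply the whole density for this shape under these viewing conditions, and its four peaks stay compact across smoothing widths. Four points summarize that reasonably, so I need no new chains.

I'll run the four-prototype fit and plot its coordinates. My caption will say that the count was imposed after checking the density, and will list the viewing time and smoothing widths.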